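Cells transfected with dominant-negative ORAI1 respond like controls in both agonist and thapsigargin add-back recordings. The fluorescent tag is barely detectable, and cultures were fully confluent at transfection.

Most likely too few cells express the construct. Confluent cultures transfect poorly, and the mutant must outnumber endogenous subunits to block entry. With thapsigargin add-back intact, you can't yet interpret the agonist result.

1. Repeat at 60 to 70% confluence, using cells split the previous day. Start with 1 to 2 µg DNA per 35 mm dish, replate sparsely onto coverslips, and image 24 to 48 hours after transfection.
2. Transfect a plain fluorescent protein plasmid alongside. If that is also dim, check the imaging settings, then optimise the reagent ratio. If only ORAI1 is dim, make a fresh prep and sequence it, checking the mutation and the tag's reading frame.
3. Analyse cells with clear plasma membrane fluorescence separately, since field averages bury a small transfected population. Untagged neighbours make good internal controls. Photograph the tag before recording, and avoid pairing GFP with Fluo-4.

Validate the block before returning to your agonist. Give 1 to 2 µM thapsigargin in calcium-free buffer for ten minutes, then restore 2 mM calcium. Expressing cells should release their stores but lose most of the add-back rise.

If expression stays poor, switch to electroporation or lentivirus. Meanwhile, 1 µM gadolinium in phosphate-free, bicarbonate-free saline gives a quick independent test of store-operated entry.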